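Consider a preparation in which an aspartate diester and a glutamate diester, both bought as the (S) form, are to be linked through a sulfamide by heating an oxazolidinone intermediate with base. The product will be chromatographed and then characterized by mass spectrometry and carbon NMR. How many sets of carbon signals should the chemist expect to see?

The usual prediction is one set, since coupling breaks no bond to either α-carbon, but it assumes that both centres start pure and survive every step. This route can give a diastereomer mixture, and therefore two sets.

Let p and q be the fractions inverted at the two centres. If they are independent, the fraction with exactly one inverted centre is:

f = p(1 − q) + q(1 − p).

Those molecules, (R,S) and (S,R), are mirror images and share a second spectrum. The (R,R) form hides under (S,S). All four have the same mass.

It follows that a reference made with one (R) partner will reveal the second species. Spike it in, confirm that NMR or HPLC resolves it, and see whether the extra signals grow.

The formula does not say when inversion occurred. Prolonged heating with base is one possibility, alongside the starting esters and other steps. If you find a mixture despite enantiopure esters, first try the complete sulfamoyl chloride route, with base-free activation, brief, mild coupling and room-temperature hydrolysis, and measure f again.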